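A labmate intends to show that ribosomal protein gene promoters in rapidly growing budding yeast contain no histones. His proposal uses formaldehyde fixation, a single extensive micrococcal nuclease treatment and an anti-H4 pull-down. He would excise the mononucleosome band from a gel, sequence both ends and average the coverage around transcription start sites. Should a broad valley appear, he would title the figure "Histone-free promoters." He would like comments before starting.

The valley would not justify that title. In fixed budding yeast, many promoters that look empty give histone-associated fragments below 140 bp when lightly digested. Extensive digestion diminishes them, and excising the band throws them away.

He should add a very light digest with at least tenfold less enzyme, keep the H4 pull-down, retain small DNA and sequence deeply. Fragments below 140 bp need their own counts-per-million profile, since mixing sizes drowns them out. If they peak inside the valley, he should title the figure "Histone-associated DNA at promoters."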